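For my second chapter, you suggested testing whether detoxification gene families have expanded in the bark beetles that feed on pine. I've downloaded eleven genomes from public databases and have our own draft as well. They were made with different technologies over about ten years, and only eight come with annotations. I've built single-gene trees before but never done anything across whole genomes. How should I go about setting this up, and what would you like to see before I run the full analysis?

I'd start by reannotating all twelve genomes the same way, because differences in assembly and annotation can easily pass for expansions. First, though, mark host use on a published phylogeny. If the pine feeders form one clade, you have only one evolutionary origin, and we should add species or narrow the claim.

Run BUSCO with the Endopterygota set and record contig N50 and sequencing technology. Flag anything below about 90% complete or above 5% duplicated. Retained haplotypes inflate counts, while short-read assemblies often collapse tandem copies. For highly duplicated genomes, check whether a Supernova megabubbles export was used, even just for scaffolding, since it can install alleles as separate loci. Prefer one pseudo-haplotype from one individual, purged if needed. Then soft-mask with RepeatModeler and RepeatMasker, and annotate with BRAKER using the same arthropod proteins throughout. Keep the eight existing annotations as a cross-check.

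Give OrthoFinder the longest isoform per gene to get orthogroups and a species tree. Run BUSCO on those proteins too, as genome mode can understate duplication. Identify P450s, glutathione S-transferases, carboxylesterases, UDP-glycosyltransferases and ABC transporters with InterProScan, then search the genomes directly with miniprot or BITACORA for missed copies. Inspect tandem clusters by eye, since predictors often fuse neighbours. Your gene tree experience will help here, as MAFFT and IQ-TREE will show where the duplications fall. Near-identical pairs at half the usual read depth are probably alleles.

Test for expansions with CAFE5, using a dated tree, an error model and all suitable orthogroups as background. If pine feeding arose several times, add a phylogenetic regression of copy number on diet. Repeat without the weakest assemblies to see whether the result holds.

Before the full run, send me a table of species, hosts, accessions, assembly methods and quality statistics, the tree with diet and technology marked, and a page fixing the families and comparisons in advance. I'd also like a P450 pilot on three genomes: a good annotated one, a poor one and our draft. If your pipeline recovers the known genes in the good one, and diet doesn't simply track technology, we can scale up.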